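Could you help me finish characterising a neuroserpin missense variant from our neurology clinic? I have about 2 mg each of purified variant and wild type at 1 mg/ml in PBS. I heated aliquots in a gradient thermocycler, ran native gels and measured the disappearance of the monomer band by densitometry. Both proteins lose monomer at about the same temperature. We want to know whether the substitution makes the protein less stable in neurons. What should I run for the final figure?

The usual next step is to add replicates in PBS, but that could simply make a false negative more precise. Neuroserpin passes through the crowded endoplasmic reticulum, where other macromolecules favour self-association. A variant can match wild type in dilute buffer yet be less stable in such surroundings. Build your figure around both proteins, each heated with and without a crowder.

1. Dissolve Ficoll 70 to 40% (w/v) in your PBS at pH 7.4.
2. Using a positive-displacement pipette, combine one volume of each protein with three volumes of this stock or PBS. You now have four mixtures at 250 μg/ml, two containing 30% Ficoll.
3. Keep a portion of every mixture at 4°C. Heat the rest side by side for two hours, at least in triplicate. Begin with 37–70°C, because Ficoll may move the transitions, then narrow to 2°C intervals.
4. Chill the tubes and dilute them equally, adding Ficoll to the PBS samples so that all end at the same low concentration. Spin at 10,000 × g for 20 minutes.
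5. Run equal supernatant volumes on native gels, using a stain sensitive enough for the diluted samples. Quantify monomer within the linear range and note any oligomer ladders.
6. Divide each monomer signal by its own protein's cold control in the same medium, and fit the midpoint, T50.
7. Find ΔT50 = T50(variant) − T50(wild type) for each medium. Show both values and ΔT50(Ficoll) − ΔT50(PBS) with confidence intervals. A clearly negative difference means that Ficoll harms the variant selectively.
8. If that happens, titrate Ficoll and compare dextran and sucrose before crediting crowding.
9. Compare inhibitory activity at 37°C too. If the variant gains a cysteine, look for dimers on reducing and non-reducing gels.

There is too little evidence to predict whether your variant will separate from wild type. Either way, describe the result as irreversible change in already folded protein, since this experiment does not measure folding inside neurons.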